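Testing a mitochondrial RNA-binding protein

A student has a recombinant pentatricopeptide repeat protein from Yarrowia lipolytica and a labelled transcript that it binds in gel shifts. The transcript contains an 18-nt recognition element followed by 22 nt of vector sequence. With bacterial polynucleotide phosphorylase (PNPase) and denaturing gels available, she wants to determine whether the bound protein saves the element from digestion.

Bands in such experiments arise because PNPase removes nucleotides from the 3′ end, leaving whatever the protein can defend. A tail, however, can let the enzyme engage and continue through the bound element. An empty lane would therefore be ambiguous with this transcript.

For the first test, make an RNA whose 3′ hydroxyl lies 0–1 nt beyond the entire element. Preincubate a trace amount with about 1 µg protein in 15 µL on ice for 20 minutes. Digest for 30 minutes at 25°C using 0.2 µg PNPase and 2 mM each of phosphate and magnesium.

Report intact RNA as a fraction of the protein-only control, without expecting a size change. Specific protection, even if partial, increases with dose and is absent with BSA or a matched nonbinding RNA. Follow a negative with a gel shift, and map boundaries separately using Dis3 and tailed RNA.

The supporting evidence is narrow and reports conflict, with some tight binders stopping PNPase despite a tail. Include the original transcript to check your own protein.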